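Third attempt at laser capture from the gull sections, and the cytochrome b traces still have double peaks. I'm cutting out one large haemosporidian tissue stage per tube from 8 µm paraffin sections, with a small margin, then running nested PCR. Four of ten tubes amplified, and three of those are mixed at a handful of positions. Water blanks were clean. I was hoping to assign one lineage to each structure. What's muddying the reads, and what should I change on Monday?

My best bet is a second lineage from blood stages in the margin or stray tissue fragments, since mixed infections are common and nested PCR amplifies traces. Next is formalin damage, which shows up as double peaks when only a few templates survive. Water blanks exclude neither.

Check your traces first. Mixed positions that recur between tubes and match differences between MalAvi lineages suggest a real mixture. Scattered C/T or G/A peaks that change between repeat PCRs suggest damage. Read both directions to exclude sequencing noise.

On Monday, cut inside the parasite wall, ablate nearby blood cells, and pool the same structure from three to five consecutive sections. Use a fresh blade and clean water bath. Include parasite-free tissue captured beside it and a blank membrane capture, which will reveal background DNA.

Digest overnight with proteinase K at 56°C, reverse crosslinks according to your FFPE kit, and treat with uracil-DNA glycosylase to remove most deamination artefacts. Use primers spanning 150 to 200 bp of informative sequence, as the standard barcode of about 480 bp is long for paraffin material. Assign a lineage only when two independent PCRs agree.

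If mixtures persist, clone or deep sequence the products and look for a consistently dominant lineage that is scarce in adjacent tissue. Genus-specific in situ hybridisation can settle it if the candidates belong to different genera. If a persistently mixed body is Leucocytozoon and lacks an enlarged host nucleus, it could be a vessel packed with separate meronts, which might not share a lineage. Check adjacent sections for a cellular lining, luminal erythrocytes and smooth muscle actin in the wall, and if these agree, capture smaller areas within it.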